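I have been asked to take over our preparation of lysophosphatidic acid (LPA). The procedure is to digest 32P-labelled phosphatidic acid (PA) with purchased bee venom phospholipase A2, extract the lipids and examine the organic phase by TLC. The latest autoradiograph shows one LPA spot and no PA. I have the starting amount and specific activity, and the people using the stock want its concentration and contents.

The film only shows me molecules that kept their phosphate. Commercial bee venom enzyme can also convert some LPA to monoglyceride, which remains unlabelled in the chloroform while the radioactive phosphate goes into the water. If I equate vanished PA with LPA, I could overstate both yield and purity.

The evidence for this is qualitative, from a fluorescent ether-linked analogue, and the phosphatase is inferred. I have no standard correction to apply, so I need to test our lot.

1. I will run a pilot time course alongside a no-enzyme control. If available, PA labelled in the backbone or sn-1 chain will keep dephosphorylated products visible.

2. I will count the input and both phases. Aqueous counts could be LPA or inorganic phosphate, so I will separate them by re-extracting the LPA into butanol.

3. I will calculate f = (digest phosphate counts − control phosphate counts) / input counts. Provided all the PA passed through LPA, each mole gives 1 − f moles of LPA, f of monoglyceride and one of fatty acid, before extraction losses.

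4. Because neutral lipids crowd the front of our usual plate, I will run another in hexane/diethyl ether/acetic acid (60:40:1) and stain with primuline. I need monoglyceride, diglyceride and fatty acid standards. Diglyceride would suggest that PA is losing phosphate too.

5. If monoglyceride builds up, I will try less time, less enzyme or a purer preparation. Where composition matters, I will isolate LPA by preparative TLC and stain again, since a fatty acid control cannot account for monoglyceride effects.

6. I will divide recovered LPA counts by the PA's decay-corrected specific activity, which the surviving LPA retains. A phosphate assay would also work.

For now, I will label the tube "crude LPA, containing fatty acid and possibly monoglyceride." It becomes "LPA plus fatty acid" if phosphate release and monoglyceride both prove negligible.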